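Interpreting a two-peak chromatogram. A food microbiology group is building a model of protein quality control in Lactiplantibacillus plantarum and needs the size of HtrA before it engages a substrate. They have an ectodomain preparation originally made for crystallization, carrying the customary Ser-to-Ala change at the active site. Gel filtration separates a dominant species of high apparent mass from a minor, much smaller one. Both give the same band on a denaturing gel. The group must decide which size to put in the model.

Neither peak can be chosen from these data. The change that prevents self-digestion can also alter assembly, so that an ectodomain which normally exists as single chains is recovered largely as hexamers. Denaturing and refolding it may release captured peptides, but cannot reveal what the unmutated sequence would do. How often this happens is unknown, as the evidence comes from one family member. The essential experiment is a direct comparison with the wild type.

Begin by restoring the serine while preserving the boundaries and tag. Take both proteins through native nickel affinity and size exclusion, retaining all peaks. Look for self-digestion before taking precautions against it, because a weakly active HtrA may remain whole throughout. Establish by SDS-PAGE that the wild type is full length, and assay it against β-casein with both at 10 µM and 37°C.

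Next, apply each protein to a calibrated column at 10, 50 and 200 µM. A peak that moves earlier as the load rises points to self-association. Repeat between about pH 6 and 9, since acid dissociates some HtrAs. Divide each apparent mass by the mass calculated from the sequence, allowing that a flexible monomer may look roughly a fifth too heavy. Take uncertain cases to multi-angle light scattering or ultracentrifugation. Rerun isolated peaks as well, because slowly exchanging species can appear in proportions set by handling.

The model should use the state of the undegraded, active wild type in the absence of substrate. A monomer is plausible for a Gram-positive ectodomain, and there is no reason to hold out for a trimer. Describe species unique to the variant as mutant-associated. These can be explored by peptide mass spectrometry, refolding and substrate addition, with cryo-EM reserved for their architecture.

Finally, state that the assignment concerns the soluble ectodomain, since the anchored or working enzyme may assemble. Mark it provisional if intact wild type could not be prepared.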